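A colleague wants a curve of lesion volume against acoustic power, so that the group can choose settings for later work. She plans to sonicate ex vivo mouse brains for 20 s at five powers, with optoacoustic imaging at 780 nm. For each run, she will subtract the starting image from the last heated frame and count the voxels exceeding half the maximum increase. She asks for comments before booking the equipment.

That curve could assign small volumes to well-ablated brains. The focal signal reverses while power is still applied, so the last frame may show more gain around the core than within it, and the count may omit destroyed tissue.

She should take volumes from the time courses. Convert each voxel to fractional change from its median over a 10 s baseline, removing those that decline from the beginning. Pool the rest into concentric shells shaped like the focus, and fit exponential heating curves over the powered interval alone. Mark shells that rise clear of noise but fit poorly, initially at R² < 0.95, even if they only plateau. The outermost marked shell's two lateral radii give a range through V = (4/3)πhr³, where h is axial focal width divided by lateral width. This often runs one shell small, so a chosen power may damage more than predicted.

Because laboratories disagree about the reversal, she should check it and the threshold against stained sections, including a non-damaging power. If reversals track lesions, she should plot these ranges. If not, she should plot histological volumes.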